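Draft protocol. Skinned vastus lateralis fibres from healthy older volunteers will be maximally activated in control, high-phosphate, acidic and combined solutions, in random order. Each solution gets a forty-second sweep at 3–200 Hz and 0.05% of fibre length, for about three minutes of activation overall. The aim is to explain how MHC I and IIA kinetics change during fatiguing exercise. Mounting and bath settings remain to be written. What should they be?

Comments. Rundown might be feared to masquerade as a solution effect, but random ordering spreads it across all four. Take more care over the blank settings, which invite copying a "safe" range from unrelated procedures. A range like that records what specimens endured under all the stresses of those procedures, and can be much too narrow once some are removed.

The range you'd copy for IIA fibres ends at about 25°C. There, phosphate combined with acidosis slows their kinetics, whereas at 37°C it quickens them. Your account of exercise would point the wrong way.

There's no need to run that risk. Fast-fibre heat damage appears to depend on protocol, probably through end attachment and the size of length changes. Prepared as below, both types stand three minutes at 37°C with about 3–5% excluded, so heavy oversampling is unnecessary too. The separate value of each precaution is unknown, so keep them all.

1. Fix both ends with dye-marked glutaraldehyde, 1–2 mm apart, and attach fresh T-clips over the dye.
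2. Include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol in the solutions.
3. Set sarcomeres to 2.65 µm, activate maximally at 15°C, relax and reset.
4. Warm to 37°C in relaxing solution over 1–2 minutes, rezero force, and pass through low-EGTA pre-activating solution.
5. Run the sweeps at 0.05%, excluding poor fits and fibres that lose over 10% of their tension.
6. Allow for 12% exclusions. If they run clearly higher, examine fixation and handling before lowering the temperature.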